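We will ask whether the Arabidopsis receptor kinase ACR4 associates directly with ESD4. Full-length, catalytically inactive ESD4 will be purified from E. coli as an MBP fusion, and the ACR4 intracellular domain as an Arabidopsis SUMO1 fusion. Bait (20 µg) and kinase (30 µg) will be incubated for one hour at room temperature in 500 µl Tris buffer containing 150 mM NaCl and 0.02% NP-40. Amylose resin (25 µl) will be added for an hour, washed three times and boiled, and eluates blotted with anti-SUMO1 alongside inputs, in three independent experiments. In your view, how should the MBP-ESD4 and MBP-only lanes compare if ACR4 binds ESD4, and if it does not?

The comparison assumes that ESD4 can capture the fusion only through its ACR4 portion. However, ESD4 is a SUMO protease, and Arabidopsis SUMO1 is one of its natural substrates. Inactivating the catalytic site prevents cleavage while leaving the extensive SUMO-binding surface intact, so the bait should act as a substrate trap for the tag.

This effect is likely to be large. The bait is at roughly 0.4 µM and the prey at roughly 1 µM, concentrations at which inactive proteases of this family can form stable SUMO complexes. Three mild washes are unlikely to remove them, and even a few percent retention would give a clear blot. MBP alone controls for sticking to MBP or resin, but has no SUMO-binding site.

The MBP-ESD4 lane should therefore show a strong band at the size of SUMO1-ACR4, and the MBP-only lane little or nothing, whether or not ACR4 binds ESD4. The experiment cannot distinguish the two cases. The SUMO tag should be cleaved and purified away, or replaced with a His or FLAG tag, with detection changed accordingly. An unrelated SUMO1 fusion would demonstrate the trapping, while retention of SUMO-free ACR4 by MBP-ESD4, but not MBP, would support direct association.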